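Moving liquid can break a hold that seemed perfectly secure. Think of an aphid being frozen on a leaf, so that we can see which cell its mouthparts have reached. Pour liquid nitrogen directly on it and you tend to dislodge it, mouthparts and all. Pour on the leaf's other face and it is sheltered. Preparing a specimen for viewing can remove the very thing we came to see.

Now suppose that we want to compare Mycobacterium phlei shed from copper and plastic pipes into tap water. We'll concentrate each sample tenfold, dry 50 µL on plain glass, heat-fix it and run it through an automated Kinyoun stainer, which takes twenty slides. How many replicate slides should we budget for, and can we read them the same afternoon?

Before choosing a number, notice that our dried spot faces streams of liquid, and whatever they dislodge goes uncounted. The bacilli are our aphid, and the stainer does the pouring. Replicates would only sharpen an underestimate, and both pipes might look clean.

We can't shelter the cells, because stain must reach them, so we need a stronger hold. In mycobacterial broth smears, albumin with heat holds poorly, but UV-C afterwards makes that albumin a good glue. Sparse water samples need their own validation, particularly as UV can weaken acid-fast staining.

So schedule a pilot. Add 0.5% bovine serum albumin, dry the drops, and heat at 65°C for 2 hours. Allow about 10 minutes in a crosslinker at 3.5 mW/cm², or at least 4 hours under a cabinet's germicidal lamp, which may mean reading tomorrow. Try several exposures in triplicate beside shielded controls, choose the shortest that retains plenty of well-stained cells, and set your replication from the scatter among those slides.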